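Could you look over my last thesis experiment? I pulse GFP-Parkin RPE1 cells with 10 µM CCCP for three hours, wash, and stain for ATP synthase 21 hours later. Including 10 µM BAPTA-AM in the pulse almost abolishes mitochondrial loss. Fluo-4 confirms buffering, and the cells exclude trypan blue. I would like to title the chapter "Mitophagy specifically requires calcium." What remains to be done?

Hold that title, because your dose can shut down autophagy generally, which neither control would reveal. Run vehicle and 2.5, 5 and 10 µM chelator, with and without CCCP. Give one of each pair of wells 200 nM bafilomycin A1 for two hours, then blot for LC3. The rise in normalized LC3-II caused by bafilomycin is your flux. Redo the staining at a dose whose flux matches vehicle. Expect a partial block around 5 µM, although that window is thinly documented. If only flux-suppressing doses preserve mitochondria, drop the specificity claim.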